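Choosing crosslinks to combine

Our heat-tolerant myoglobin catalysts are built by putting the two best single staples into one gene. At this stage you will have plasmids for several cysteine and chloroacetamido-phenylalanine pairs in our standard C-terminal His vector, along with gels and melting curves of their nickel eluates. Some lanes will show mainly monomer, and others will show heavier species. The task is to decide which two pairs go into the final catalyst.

1. Postpone ranking, because tagging and nickel purification can make good pairs oligomerize.
2. Insert TAA before the tag and express again, because later cleavage cannot separate joined chains.
3. Purify by cation exchange at pH 6.0, which should slow thiol reactions. Exclude truncated products, since no tag now selects against them.
4. Incubate overnight near pH 8.5 to encourage closure.
5. Choose partners using fresh gels, melting curves and activity assays. Include the old eluates as a check, because evidence for the tag effect is thin.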